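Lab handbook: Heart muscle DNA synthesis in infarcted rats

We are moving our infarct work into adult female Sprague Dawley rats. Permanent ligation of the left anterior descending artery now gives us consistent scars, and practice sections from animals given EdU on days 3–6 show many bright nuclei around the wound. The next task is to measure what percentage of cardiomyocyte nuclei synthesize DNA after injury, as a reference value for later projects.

Days 3–6 fall in the inflammatory phase, so most of those bright nuclei are probably interstitial. EdU marks only cells replicating shortly after a dose, and muscle can respond much later. In permanently ligated adult male FVB/NJ mice, cardiomyocytes peak around days 12–15, and first-week dosing captures roughly a tenth as much or less. That timing rests on limited evidence and may differ in rats.

1. **Find the rat peak first.** Assign separate groups to staggered windows of four daily injections across three weeks, including days 12–15. Use the strongest window for the main experiment, because this choice can change the answer tenfold.
2. **Keep the dose and harvest delay constant.** Use a dose established for rats and collect hearts two days after the last injection, so that groups differ only in timing.
3. **Cut five evenly spaced levels from the ligature.** Widen the mouse spacing of 500 µm as needed to cover the larger infarct.
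4. **Hybridize a rat Tnnt2 intronic RNAscope probe, then develop EdU.** Aim for 20 probe pairs. The signal is nuclear, whereas cytoplasmic markers let adjacent interstitial nuclei pass as muscle.
5. **Score border and infarct separately.** Calculate 100 × double-positive nuclei / all probe-positive nuclei. Include survivors inside the scar, since mouse peak labeling is about 2% there and only about 0.5% at the border.
6. **Count thousands of nuclei.** With k positives, relative counting error is about 1/√k, so 20% error needs 25 positives. Each rat is one replicate.
7. **Inspect the controls.** Sham and remote muscle should be almost unlabeled. Interstitial labeling confirms delivery, so negative cardiomyocytes beside it should make you question the window.
8. **Report the result as DNA synthesis.** EdU cannot establish division. To look for mitosis, stain phospho-histone H3 and require condensed chromosomes, because scattered foci may mean only late G2.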